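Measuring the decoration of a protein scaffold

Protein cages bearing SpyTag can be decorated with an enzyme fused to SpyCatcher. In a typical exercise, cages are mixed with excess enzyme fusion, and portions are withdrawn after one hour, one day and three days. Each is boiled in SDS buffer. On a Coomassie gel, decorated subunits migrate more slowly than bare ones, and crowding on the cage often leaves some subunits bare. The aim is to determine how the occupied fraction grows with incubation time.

Each portion should be run on the day it is taken. Have a gel ready, add SDS buffer, heat at 95 °C for five minutes, and load immediately. Include the same unreacted cage reference on every gel at equal subunit loading. The occupied fraction is 1 − U/U0, where U is the bare subunit's intensity and U0 is its intensity in the reference.

Collecting the portions for a single gel seems tidier, but boiling may not stop coupling permanently. Some SpyCatcher possibly refolds and reacts with the remaining tags. The bond is irreversible, so reboiling cannot remove the extra conjugate, and the earliest portion has the longest time to gain it. Roughly twofold inflation may be possible, although the evidence is too limited to supply a correction factor.

Storage must therefore be validated before use. Split an incomplete reaction, running one aliquot immediately and another after the longest planned storage. Also mix separately denatured partners and run them fresh and stored. The aliquots should agree within replicate variation, and the mixture should show negligible conjugate. Values from unvalidated stored samples are upper bounds.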